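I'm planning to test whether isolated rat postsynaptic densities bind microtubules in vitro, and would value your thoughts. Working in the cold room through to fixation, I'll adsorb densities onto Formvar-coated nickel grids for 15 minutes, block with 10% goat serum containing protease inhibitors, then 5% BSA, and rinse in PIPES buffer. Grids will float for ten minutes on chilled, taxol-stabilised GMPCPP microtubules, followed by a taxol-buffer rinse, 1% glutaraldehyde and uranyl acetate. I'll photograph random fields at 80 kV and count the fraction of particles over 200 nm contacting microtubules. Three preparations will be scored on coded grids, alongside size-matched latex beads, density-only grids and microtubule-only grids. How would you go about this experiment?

My first question is whether the microtubules will last in the cold. Ordinary ones would disassemble within minutes, and either taxol or GMPCPP alone would leave me some doubt. Together they should slow subunit loss enough for polymers several micrometres long to outlast a ten-minute incubation. The rinse retains taxol, fixation precedes the acidic stain, and the microtubule-only grids should help expose serious breakdown.

Next I wonder whether enough polymer reaches the surface. A microtubule a few micrometres long diffuses at roughly 0.3 square micrometres per second in cold buffer, so it travels about 20 micrometres in ten minutes. Assuming around one micromolar tubulin, that layer holds on the order of one microtubule per square micrometre of grid. Each density should therefore have opportunities to bind, although a negative result would not exclude an interaction that needs warmth or soluble partners.

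The opposite risk is that everything touches a microtubule by chance. With half a micrometre of retained polymer per square micrometre, I estimate that roughly 15% of 300 nm particles would make accidental contact. That leaves plenty of room to see enrichment. Blocking and rinsing should keep coverage down, and the size-matched beads measure this background directly, so overcrowding would be evident.

Serum proteases could damage the densities, but the inhibitors, cold and subsequent rinse make that unlikely. The densities also go down before the blockers, so they do not compete with them for the film. Their own tubulin or contaminating filaments could confuse scoring, but intact 25 nm microtubules are distinctive, and the density-only grids cover that possibility.

I would go ahead as planned. I am fairly confident that none of these risks warrants a change, and I would read contact consistently above the bead level as evidence that isolated densities bind microtubules under these conditions.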